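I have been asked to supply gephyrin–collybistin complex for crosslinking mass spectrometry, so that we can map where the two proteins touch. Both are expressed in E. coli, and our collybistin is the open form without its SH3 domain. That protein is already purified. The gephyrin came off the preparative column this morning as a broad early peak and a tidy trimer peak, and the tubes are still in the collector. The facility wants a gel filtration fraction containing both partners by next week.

My first instinct is to take the tidy trimers, add collybistin and collect whatever shifts. But I should expect nothing to shift. Even without its SH3 domain, collybistin does not stay with isolated trimers through a column in plain buffer. Assembly probably requires gephyrin's E domains to dimerize, which trimers suppress. I would be sending the facility free gephyrin.

So my biggest decision is which tubes to save today. I need higher oligomers or brain lipids, and I will get the most complex with both.

I will pool the material near 1.2 MDa separately from the trimers near an apparent 315 kDa. Then I will dissolve dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM) and pilot each pool with and without it. Gephyrin, collybistin and lipid go in at about 17 µM each, sit on ice for 30 minutes and get centrifuged. The supernatants go over Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl, plus 0.01% DDM wherever there are micelles.

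I am looking for a void peak, apparently above 5 MDa. I will compare its height between conditions and use gels to find each protein's share in the void, free gephyrin and free collybistin fractions.

Could I fool myself? Lipids move collybistin on their own, so each protein needs a solo run with micelles. Detergent alone should add nothing, and dimerization-deficient gephyrin should fail even with lipid. I will also check that the early pool binds the receptor loop, since crosslinks from denatured protein would be worthless.

This recipe has had little testing across conditions, so the pilot decides what I scale up. I must also tell the facility that void elution gives neither a true mass nor a subunit ratio for their model.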